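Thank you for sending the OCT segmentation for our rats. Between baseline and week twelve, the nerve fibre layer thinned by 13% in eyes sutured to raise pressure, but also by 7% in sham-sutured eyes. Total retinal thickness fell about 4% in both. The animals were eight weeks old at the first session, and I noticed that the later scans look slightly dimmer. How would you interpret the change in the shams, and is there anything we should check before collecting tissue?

The sham change is probably maturation plus measurement artefact. Rat retinas thin as the eye grows, which fits the shared 4%, and dim scans can underestimate the nerve fibre layer. That leaves about six percentage points attributable to treatment, provided sham pressures stayed normal.

Before collecting tissue:

- Rescan a few eyes with fresh lubricant and careful refocusing. If thickness recovers, image quality contributed.
- Measure sham pressures awake on several days, review any weekly readings and check for visible gaps under the loops. A suture that merely lies flat can raise pressure within three to five weeks, despite normal readings after surgery.
- Compare with unoperated fellow eyes or age-matched rats. Similar thickness supports growth, while thinner shams suggest injury.

If any shams have raised pressure, report them separately and add unoperated controls. Keep retinas for RBPMS counts and nerves for axon counts to confirm real loss.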